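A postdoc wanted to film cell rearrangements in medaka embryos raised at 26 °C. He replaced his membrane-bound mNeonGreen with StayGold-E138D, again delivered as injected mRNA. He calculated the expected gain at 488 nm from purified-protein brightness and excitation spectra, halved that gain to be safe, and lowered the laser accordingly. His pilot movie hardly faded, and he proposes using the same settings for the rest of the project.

An embryo's fluorescence is the end product of a chain of events. The mRNA is delivered and translated, and the protein must fold, mature and persist at the animal's temperature before a laser can excite it. Purified-protein figures describe only the molecules that have become fluorescent. Halving the predicted gain still assumes that there is a gain.

There may well be a loss. In day-old zebrafish expressing codon-optimised membrane markers, E138D has about half mNeonGreen's brightness at 488 nm, mBaoJin also trails it, and mStayGold is only its equal. A cautious calculation can thus miss the required power twofold. The cause is unsettled and medaka may rank the proteins differently, so he needs his own measurement.

1. He should build both green markers with the same targeting tag and codon optimisation, adding mStayGold if possible.
2. He should co-inject each at the one-cell stage with equally tagged mScarlet3 mRNA, starting at about 40 pg each. The red signal accounts for variable injections.
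3. At his working stage and temperature, he should image about 20 embryos per construct, three fields apiece, at common settings.
4. He should remove each channel's laser-off background, divide mean green by mean red, and average per embryo. Kruskal–Wallis and Dunn's tests then compare the constructs.
5. The candidate's mean ratio over mNeonGreen's gives B, set to 1 if they cannot be distinguished. Below saturation, he needs his former power divided by B, so B = 0.5 would mean doubling it.
6. He should check that this restores his accustomed raw signal and image quality.
7. He should film several hundred frames in triplicate at several powers, logging power after the objective and scanned area, and normalise to the first frame.

Bleaching must be judged at matched starting signal. Photostability is this family's real strength, but an underlit pilot that hardly fades does not show that the settings are adequate.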